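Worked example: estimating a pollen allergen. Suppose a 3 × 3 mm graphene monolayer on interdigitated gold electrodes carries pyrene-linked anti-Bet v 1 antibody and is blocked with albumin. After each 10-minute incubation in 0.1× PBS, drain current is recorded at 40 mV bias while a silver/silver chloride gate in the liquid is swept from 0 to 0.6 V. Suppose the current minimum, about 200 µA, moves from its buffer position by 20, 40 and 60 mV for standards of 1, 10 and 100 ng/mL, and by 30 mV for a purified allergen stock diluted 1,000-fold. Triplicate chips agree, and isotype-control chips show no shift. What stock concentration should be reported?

The current minimum marks graphene's charge neutrality point, and its position is the signal. Since the gate sits in a salt solution, first consider whether current leaking from it could displace that minimum. Between 0 and 0.6 V in dilute PBS, with no added redox reagent, gate current comes mostly from double-layer charging and minor electrode reactions. For a chip of this size at ordinary sweep rates, a rough estimate is nanoamps to a microamp, or about 0.5% of the 200 µA channel current at most. This small background is also shared by the buffer, standards and sample, so it largely cancels when shifts are compared. The unchanged isotype controls further support specific binding as the cause of the shifts. No leakage correction is needed.

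The standards give 20 mV for each tenfold increase in concentration, so interpolation must be logarithmic:

Shift = 20 mV + 20 mV × log10(C), with C in ng/mL.

For the diluted sample, 30 = 20 + 20 × log10(C), so log10(C) = 0.5 and C is about 3.2 ng/mL. This lies within the calibrated range, and a purified stock diluted 1,000-fold into the same buffer should behave like the standards. Multiplying by the dilution factor gives about 3,200 ng/mL.

The stock should be reported as **approximately 3.2 µg/mL Bet v 1**.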